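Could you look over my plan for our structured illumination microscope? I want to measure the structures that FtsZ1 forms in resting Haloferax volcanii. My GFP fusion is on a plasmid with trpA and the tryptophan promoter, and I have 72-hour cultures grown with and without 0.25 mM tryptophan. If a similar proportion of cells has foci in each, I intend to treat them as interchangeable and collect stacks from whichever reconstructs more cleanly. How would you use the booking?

Collect stacks from both, even if the proportions match. Choosing the stronger signal would probably leave you measuring inclusion bodies. Constant tryptophan, even at your dose, favours one large, lasting focus per cell. Without it, stationary cells still leak enough fusion to make several little spots at around a tenth of the brightness, and just as many cells may have them.

Pick one exposure that records the weak spots without clipping the strong ones. Measure background-subtracted intensity from the raw frames, since reconstruction can rescale it, and report that with spot size and number per cell. Include plasmid-free cells. For viewing, add a labelled uninduced panel with its maximum initially at a tenth of the induced maximum above background.

Then dilute each culture into its own fresh medium and look at 0, 6, 12 and 18 hours. The uninduced spots should be gone in about 12 hours, with rings appearing earlier. If the big foci linger, induce less or more briefly before making structural claims. Treat my figures as starting estimates, and aggregation as likely but biochemically unconfirmed.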